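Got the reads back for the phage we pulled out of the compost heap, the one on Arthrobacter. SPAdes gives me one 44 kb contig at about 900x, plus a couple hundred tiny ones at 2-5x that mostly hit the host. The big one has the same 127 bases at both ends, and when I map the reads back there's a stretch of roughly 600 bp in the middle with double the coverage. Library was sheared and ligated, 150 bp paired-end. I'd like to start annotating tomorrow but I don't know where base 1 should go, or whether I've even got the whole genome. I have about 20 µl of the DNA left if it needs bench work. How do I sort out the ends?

You almost certainly have the whole genome, and the 600 bp stretch is very likely a direct terminal repeat, whose left edge is base 1. The assembler collapsed its two copies into one, doubling the coverage. The matching 127 bases are just the SPAdes k-mer overlap on a circular assembly, and the tiny contigs are host carryover.

- Remove one copy of the 127 bases, then check that reads map cleanly across the join.
- Run PhageTerm with the trimmed contig and your reads, which suits a sheared, ligated library. Also inspect the alignment yourself for a sharp stack of forward read starts at the repeat's left edge and reverse read starts at its right.
- Orient the genome to match its closest relatives on PhagesDB, usually with terminase and structural genes running rightwards.
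- Reopen it at the repeat's first base and add a second copy at the far end, then remap and check for mismatches.

If both edges are sharp, start annotating tomorrow without any bench work. If they are ambiguous, Sanger sequence the genomic DNA directly, using primers in unique sequence about 150 bases from each repeat copy, pointing outwards. The traces should stop at the physical ends, often with an extra A that you should ignore. Quantify your DNA first, since each reaction may need around a microgram.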